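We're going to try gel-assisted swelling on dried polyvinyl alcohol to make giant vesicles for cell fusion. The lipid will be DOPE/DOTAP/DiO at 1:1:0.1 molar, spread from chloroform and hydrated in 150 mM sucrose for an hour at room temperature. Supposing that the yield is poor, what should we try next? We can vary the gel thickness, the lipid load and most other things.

Best answer: Before adjusting the support, consider that the film contains enough colouring agent to be a different material from its unlabelled version. Methods that help water into a stack of membranes still rely on the layers being free to part. If an additive links them, more vigorous hydration may achieve little.

About 5 mol% aromatic dye, which is what you have, promotes such links in DOPE/DOTAP from roughly room temperature upward. They are the probable reason that electroformation of this mixture fails without cooling, even with plasma-treated slides and stronger fields. I suspect that a gel would meet the same obstacle, though that isn't established. You could screen many gel thicknesses in vain, and the customary warming could make matters worse.

Your next experiment should put the complete mixture at a temperature where it is lamellar. Prepare two fresh, identical films, since these structures seem to depend on thermal history. Hydrate one with chilled sucrose at 3 ± 1 °C and the other at room temperature, both for three hours. Count the vesicles that settle in matched glucose after 30 minutes. If temperature is the obstacle, the chilled film should give more. If both disappoint, move to electroformation on ITO at 3 °C, with an amplitude above the usual DOPC value.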